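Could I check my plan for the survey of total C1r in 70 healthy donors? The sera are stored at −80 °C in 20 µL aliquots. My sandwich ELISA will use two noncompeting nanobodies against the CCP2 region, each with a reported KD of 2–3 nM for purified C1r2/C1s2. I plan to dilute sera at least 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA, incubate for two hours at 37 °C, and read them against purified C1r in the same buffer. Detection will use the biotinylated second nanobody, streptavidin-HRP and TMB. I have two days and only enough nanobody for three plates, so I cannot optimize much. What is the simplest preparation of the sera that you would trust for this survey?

The simplest option is to thaw and dilute as you propose, so let's see whether we would then be measuring the same thing in serum and standard. C1r is abundant, so sensitivity should be ample, and dilution of at least 1:100 should reduce general matrix effects. The nanobodies don't compete, and small frozen aliquots spare us repeated thawing.

However, our standard is free C1r, while most serum C1r sits in calcium-dependent C1, with its CCP2 regions among the C1q stalks. The quoted affinities come from C1r2/C1s2 without C1q, so they don't tell us whether both epitopes are accessible in serum. We could get an excellent standard curve and still under-read the donors. Even spiked C1r could recover well while the native protein stayed hidden.

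Would dilution take the complex apart for us? Calcium-free PBS and two hours at 37 °C would help, but serum at about 2.4 mM calcium still contributes 2,400/100 = 24 µM, and BSA may add some. We might get partial dissociation that varies with donor and dilution, which would look like biological variation. Masking is only a risk, but we have few plates with which to recover from it.

EDTA offers a cheap way to release C1r from C1q and C1s, leaving dimers much like our standard. CCP domains don't need calcium to fold, so the epitopes should survive, and we wash the EDTA away before adding HRP. Released C1r might activate and bind C1 inhibitor, but that occurs at the protease domain, making it a smaller concern for CCP2 binders. Heating or denaturing the sera would put the epitopes at greater risk.

So we should thaw once on ice, dilute in your buffer plus 10 mM EDTA at pH 7.4, and allow about 30 minutes at room temperature before loading, treating the standards identically. We can be fairly confident that this will reflect total C1r, though less sure how much plain buffer would have missed. As our one precaution, let's use part of the first plate for serial dilutions of a few treated sera, choosing a working dilution where they parallel the standard.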